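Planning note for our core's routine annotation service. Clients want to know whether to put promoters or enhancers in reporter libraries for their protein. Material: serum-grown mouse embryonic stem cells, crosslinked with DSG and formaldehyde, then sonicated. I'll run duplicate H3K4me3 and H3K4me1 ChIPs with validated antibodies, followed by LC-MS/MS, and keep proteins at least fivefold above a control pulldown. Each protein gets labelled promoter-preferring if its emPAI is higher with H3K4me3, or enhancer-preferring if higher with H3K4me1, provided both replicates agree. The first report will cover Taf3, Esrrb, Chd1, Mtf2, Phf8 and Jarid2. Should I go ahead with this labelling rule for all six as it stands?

Your rule relies on a contrast that is clearest at active elements, where promoters are rich in H3K4me3 and enhancers carry H3K4me1 with little H3K4me3. It should work to the extent that each protein occupies sites with that contrast.

The technical concerns look manageable. Although emPAI is coarse, comparing a protein with itself cancels much of its detection bias, and the control threshold and replicate agreement remove many weak calls. Double crosslinking helps retain indirectly bound proteins. Sonicated fragments will include some H3K4me1 from promoter flanks, but Taf3, Phf8 and Chd1 concentrate at active promoters with strong H3K4me3, which should dominate. Esrrb mainly occupies distal enhancers in these cells, so the contrast suits it too.

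Mtf2 and Jarid2 are different. Both are PRC2 accessory proteins, and in serum-grown embryonic stem cells they concentrate at bivalent CpG island promoters. These have relatively modest H3K4me3 and often carry H3K4me1 across the promoter and the surrounding Polycomb domain. Both antibodies can therefore recover these proteins from promoter chromatin, while the H3K4me3 pulldown is dominated by active promoters that largely lack PRC2. A higher emPAI with H3K4me1 could arise without any enhancer preference. Validated antibodies, fivefold enrichment and agreeing replicates would not catch this, because the association would be real and reproducible. I cannot say which way their ratios will fall, but that uncertainty matters when a client will build a library from the label.

There is a substantial risk of sending clients towards enhancers for two promoter-bound proteins, so I would apply the rule only to Taf3, Esrrb, Chd1 and Phf8. Report Mtf2 and Jarid2 as Polycomb-associated and unresolved by this assay, and base their library advice on where existing ChIP-seq peaks lie relative to transcription start sites, which should point to bivalent CpG island promoters.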